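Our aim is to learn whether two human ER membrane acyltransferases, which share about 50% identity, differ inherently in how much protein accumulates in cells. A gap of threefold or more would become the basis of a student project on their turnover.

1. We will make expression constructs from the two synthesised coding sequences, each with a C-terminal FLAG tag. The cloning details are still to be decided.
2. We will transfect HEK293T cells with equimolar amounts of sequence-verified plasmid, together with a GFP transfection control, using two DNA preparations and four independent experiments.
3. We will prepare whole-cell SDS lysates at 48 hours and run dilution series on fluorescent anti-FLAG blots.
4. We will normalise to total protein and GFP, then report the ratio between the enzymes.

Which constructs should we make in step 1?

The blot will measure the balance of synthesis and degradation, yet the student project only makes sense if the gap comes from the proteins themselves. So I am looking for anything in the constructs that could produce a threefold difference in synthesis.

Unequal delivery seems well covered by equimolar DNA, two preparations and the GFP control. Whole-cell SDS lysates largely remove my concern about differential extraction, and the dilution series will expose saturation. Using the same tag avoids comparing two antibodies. A shared backbone would match the promoter and untranslated regions, but would their effects cancel in the ratio? They would only if they acted equally on both coding sequences. The 5′ untranslated region folds as part of the same RNA as the sequence after it, and genes for proteins at 50% identity offer it very different pairing partners. One leader could therefore hinder translation or destabilise one message while sparing the other. That risks a gap that repeats in every experiment, leaves GFP untouched and has nothing to do with protein turnover. To see it, I have to change the leader.

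I would make four constructs, putting each coding sequence into two vectors with clearly different 5′ untranslated regions and keeping the Kozak sequence, linker and FLAG identical throughout. I would run all four side by side and calculate the ratio between the enzymes within each vector. If the gap shrinks substantially or reverses, I would report it as dependent on the vector. If the same enzyme is at least threefold lower in both, an inherent difference is plausible enough for the student to pursue.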